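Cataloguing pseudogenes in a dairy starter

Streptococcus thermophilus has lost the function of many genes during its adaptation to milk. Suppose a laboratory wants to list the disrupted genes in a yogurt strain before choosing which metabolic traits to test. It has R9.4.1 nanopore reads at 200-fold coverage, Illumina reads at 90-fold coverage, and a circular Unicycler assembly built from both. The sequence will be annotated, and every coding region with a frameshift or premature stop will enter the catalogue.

Long and short reads have complementary weaknesses. R9.4.1 reads span repeats but misjudge homopolymer lengths, whereas Illumina reads measure most homopolymers well but map ambiguously in repeats. This probably explains why short-read polishing alone can leave dozens of errors in a hybrid assembly. Any one of them within a gene could create a false pseudogene, so prepare the sequence as follows.

1. Confirm that Illumina coverage is deep and even. Gaps would allow errors from the next step to persist.
2. Polish once with medaka, choosing the model that matches the basecaller. Do this even when the draft is excellent. Four Racon rounds may precede it, for very little gain, but none should follow it.
3. Keep the result, although errors may now number in the thousands and many genes will appear broken. The damage consists mostly of readily corrected homopolymer indels.
4. Apply four rounds of NextPolish with the short reads, although one is often enough. Expect only a handful of errors to remain. Four POLCA rounds are a comparable alternative, but Pilon and ntEdit do not adequately undo the damage.
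5. Annotate only this final sequence.

Support for the procedure rests on a narrow set of Salmonella data and does not extend to R10 reads or newer software. To check it, finish a second assembly without medaka. If a HiFi reference exists, mask regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Align each finished assembly with MUMmer, count substitutions and indels separately, and multiply each count by assembly length divided by aligned length. Treat differences of a few errors as a tie.

Without a reference, examine both read sets wherever the finished assemblies disagree, especially in repeats and homopolymers. Resolve these sites before entering an affected gene in the catalogue.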